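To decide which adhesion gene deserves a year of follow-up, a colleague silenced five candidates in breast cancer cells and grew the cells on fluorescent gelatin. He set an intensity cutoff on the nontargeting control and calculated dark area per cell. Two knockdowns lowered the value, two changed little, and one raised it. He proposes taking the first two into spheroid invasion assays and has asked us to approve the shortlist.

Ranking by total dark area is the standard approach, but it credits enzymes with every hole. Silencing an adhesion gene can make cells tear gelatin that control cells leave attached. Any of his three rejected knockdowns could therefore inhibit digestion strongly, with torn area making up the difference.

Before we approve, he should examine raw gelatin and actin images from all six groups with the labels hidden. Sharp gaps bordered by bright folds should be outlined as suspected tears and removed, along with the folds, before background estimation and thresholding. He should then rank the genes again by digested area divided by nuclei in the remaining regions, using one cutoff.

The new table should also show the percentage of cells with invadopodia, torn area and the fraction of cells excluded. Exclusion can remove the most affected cells, so we need both rankings across independent repeats. An unscorable knockdown stays unranked and remains a candidate.

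Appearance is an unvalidated guide. If the shortlist hinges on doubtful holes, he should repeat with GM6001, which should largely prevent digestion while tears persist.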